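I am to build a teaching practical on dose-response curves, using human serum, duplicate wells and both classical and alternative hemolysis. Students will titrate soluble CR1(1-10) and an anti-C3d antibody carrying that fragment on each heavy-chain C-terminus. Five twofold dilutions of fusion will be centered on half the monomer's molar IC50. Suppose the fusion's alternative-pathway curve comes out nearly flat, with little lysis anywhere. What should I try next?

That center comes from counting the binding units on a molecule. Counting can fail when the units are linked and their targets lie close together, because the first contact makes a second much easier. An assay with suitably packed targets then needs unexpectedly little inhibitor.

Here the packed target would be C3b on the red cells, probably gripped by both CR1 units at once. My lowest dose is one eighth of the monomer's IC50, so nearly the whole series could lie above the fusion's midpoint. I might blame weak serum and discard a working practical.

Provided the uninhibited wells lyse properly, I will dilute further. In the alternative pathway this fusion is about 6 to 12 times as potent as the monomer, whereas classical activity is roughly doubled. I will leave the classical center alone, move the alternative center to about one ninth of the monomer's IC50, and extend both series until each shows two plateaus. The handout will give a separate expected ratio for each pathway.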